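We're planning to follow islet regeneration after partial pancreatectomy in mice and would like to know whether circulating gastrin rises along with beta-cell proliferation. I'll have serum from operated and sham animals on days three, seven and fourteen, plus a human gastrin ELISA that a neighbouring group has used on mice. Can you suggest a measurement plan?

Most people would spike gastrin into serum and accept good recovery, but that doesn't establish detection of the mouse's own hormone. Nor does your neighbours' experience: a human ELISA with previous mouse use reportedly misses a known rise. Assay about four high-gastrin Kcnq1 knockouts and four age-matched controls beside your samples, using identical fasting and cold processing throughout. Should those groups read alike, a flat regeneration time course is uninterpretable. Freeze duplicates now, and in that event rerun them with a mouse-validated assay, such as a radioimmunoassay.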